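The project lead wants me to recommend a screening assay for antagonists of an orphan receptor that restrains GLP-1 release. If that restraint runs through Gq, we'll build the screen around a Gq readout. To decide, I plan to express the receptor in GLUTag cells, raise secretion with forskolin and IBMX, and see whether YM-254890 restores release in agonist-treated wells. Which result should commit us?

A failed rescue here could send the whole screen the wrong way. YM itself depresses forskolin/IBMX-evoked secretion in GLUTag cells, even at 100 nM, so real relief could be cancelled out.

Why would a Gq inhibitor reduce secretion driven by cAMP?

The cause isn't known. YM might have another target, or this secretion might need basal Gq activity. It does happen without the introduced receptor.

I'll switch to the phorbol ester PMA at 300 nM, whose response YM spares. Control and receptor cells will get basal, PMA and PMA-plus-agonist conditions, with and without YM. I need to see both an intact stimulus and clear receptor inhibition, which PMA can weaken. Then I'll compare agonist wells as percentages of their own PMA-only controls, checking raw values too.

PMA might also mask a Gq contribution through protein kinase C, so I can't exclude one entirely. Still, if clear inhibition is unchanged, I'll advise against basing the screen on Gq. If YM lessens it, I'll recommend the Gq readout.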